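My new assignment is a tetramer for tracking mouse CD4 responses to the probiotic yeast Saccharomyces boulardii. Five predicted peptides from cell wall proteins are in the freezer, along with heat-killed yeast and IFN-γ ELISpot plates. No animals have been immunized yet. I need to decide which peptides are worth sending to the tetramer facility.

Ordinarily I'd inject yeast and recall with peptides, but responders to any single epitope might be too scarce to see. Instead, I'll immunize each group with one peptide in adjuvant and, on day 12, recall CD4 cells separately with peptide and whole killed yeast, adding presenting cells. Both background-subtracted responses must exceed those of adjuvant-only mice. The peptide expands the cells, and the yeast tests natural processing. I'm borrowing this from limited bacterial work, so I'll titrate the yeast and check any tetramer in yeast-fed versus sham-fed mice.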